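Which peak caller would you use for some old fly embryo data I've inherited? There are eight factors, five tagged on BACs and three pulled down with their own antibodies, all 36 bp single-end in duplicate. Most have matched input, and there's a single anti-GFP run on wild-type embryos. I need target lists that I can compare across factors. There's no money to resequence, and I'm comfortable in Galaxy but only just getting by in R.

I'd use MACS2 in Galaxy. Remap everything to dm6, keep reads with MAPQ 20 or above, and use the fly genome size with matched input. Where input is missing, borrow the closest in stage and batch. If model building fails, set the extension to about 150 bp.

Call replicates separately at p = 0.01, apply IDR at 0.05, and remove blacklisted regions. If one replicate is poor, use pooled calls at q = 0.01 and mark them provisional.

Extra copies can create reproducible false peaks across each BAC's source interval despite controls. Exclude those intervals from all eight lists for comparability, restoring only independently supported peaks, such as distinct summits with strong motifs.

Use the anti-GFP run to flag suspect peaks for the five tagged factors. Also flag sites shared by nearly all eight, which are often nonspecific.

Assign genes by one rule, such as nearest transcription start site, and compare equal numbers of top peaks alongside the full lists, since counts partly reflect IP quality.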